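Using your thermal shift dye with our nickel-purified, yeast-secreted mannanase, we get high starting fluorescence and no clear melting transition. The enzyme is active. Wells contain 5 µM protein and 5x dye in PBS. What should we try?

My first suspect is hydrophobic material carried over from the culture, especially antifoam or yeast pigment. Both can survive nickel purification, and may bury the transition by activating the dye or fluorescing themselves. Your protein and dye concentrations are reasonable.

Run one plate containing buffer with dye, enzyme without dye, enzyme with dye, and a control such as lysozyme at 0.5 mg/mL with dye, both alone and spiked with your prep. A bright buffer well points to the buffer or plastic, while signal without dye indicates pigment. If your prep masks the lysozyme melt, carryover is plausible, and repeating after cleanup will distinguish it from dye binding to the enzyme itself.

To clean up, bind the enzyme to an ion exchanger (Q at pH 7.5 to 8 if it is acidic), wash with 20 column volumes and elute with a salt gradient. Dialysis and spin concentrators remove these contaminants poorly, and concentrators can enrich them. Use as little antifoam as possible in the next culture. If your host is Pichia and the prep stays yellow, pigment may be stuck to the enzyme. Try washing a portion on nickel with 20 column volumes of buffer containing 1% LDAO detergent, then 30 without. It may not suit a mannanase, so recheck colour and activity, and repeat the lysozyme spike because leftover detergent also activates the dye.

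If the background stays high, the dye is probably binding aggregates or an exposed surface on the folded enzyme, such as a carbohydrate-binding module. Activity doesn't exclude a misfolded fraction, so test the monomer peak from size exclusion. Then try 2, 5 and 10 µM protein against 1x, 2.5x and 5x dye, and inspect the derivative plots for a small transition.

The melt may also lie outside your scan, as some mannanases are very stable. Run from 20 to 99 °C at 1 °C per minute. If yours is a fungal enzyme with an acidic optimum, include 50 mM acetate at pH 5, where it may be better folded than in PBS.

If clean monomer still gives no transition, switch to nanoDSF, circular dichroism or DSC. For simply ranking variants or buffers, heat aliquots for ten minutes across a temperature gradient, cool them and measure the remaining activity.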